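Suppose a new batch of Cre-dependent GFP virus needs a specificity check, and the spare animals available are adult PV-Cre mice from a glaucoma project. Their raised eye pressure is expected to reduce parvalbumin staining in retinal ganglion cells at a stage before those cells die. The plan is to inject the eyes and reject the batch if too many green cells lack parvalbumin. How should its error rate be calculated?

Start with the ways a cell becomes green. Let A cells have Cre and parvalbumin, B have Cre without parvalbumin, and L express GFP independently of Cre. Taking the last group to be marker-negative, the proposed score is

(B + L) / (A + B + L).

Only L reflects leak. Anything that moves cells from A to B worsens the score of a flawless batch. Prenatal valproate enlarges B in neonatal prefrontal cortex, and pressure could conceivably do so in adult retina.

To isolate L, remove Cre. In Cre-negative mice given the same dose, A and B are zero, so green cells per retinal area measure leak directly.

To assess B, stain uninjected retinas from about three glaucoma and three control mice at the intended injection stage. Pair Cre with parvalbumin protein, and separately with its transcript. Stable Cre totals with a larger marker-negative share identify additional legitimate targets, whose labeling a pilot can confirm. Only the increase over controls belongs to pressure.

Accept or reject this batch's specificity on the Cre-negative eyes, and use the spare mice to confirm expression.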